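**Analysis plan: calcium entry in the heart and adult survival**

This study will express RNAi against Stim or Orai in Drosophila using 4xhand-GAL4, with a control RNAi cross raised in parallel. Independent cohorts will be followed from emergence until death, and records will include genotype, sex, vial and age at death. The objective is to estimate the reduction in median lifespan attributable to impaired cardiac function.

The customary first analysis would compare intact knockdown and control flies. However, these knockdowns also injure wings, probably through hand expression in wing hearts, and can exaggerate the cardiac deficit around 2.5-fold. We will therefore remove both wings from every genotype on the day of eclosion, with matched anesthesia. Each cohort's primary outcome will be the wingless control Kaplan–Meier median minus the wingless knockdown median. Because the inflation factor is uncertain, parallel winged groups will measure it. Knockdown with tinC-GAL4, which spares wings, will provide an independent check.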